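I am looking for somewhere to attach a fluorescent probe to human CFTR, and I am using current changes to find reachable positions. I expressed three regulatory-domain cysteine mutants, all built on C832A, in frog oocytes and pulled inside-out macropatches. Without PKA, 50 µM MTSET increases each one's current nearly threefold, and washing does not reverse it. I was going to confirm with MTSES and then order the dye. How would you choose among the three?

Calling these positions labeled could waste your dye, because C832A itself can give that rise. MTSET stimulates it two- to threefold with or without PKA, whereas responsive sites jump nearer ten- to twentyfold before PKA. Run the parent identically, divide washed current by baseline, and favor sites that significantly beat its ratio. The others may still be reachable but need a direct labeling assay. MTSES cannot confirm anything here, since 50 µM strongly and permanently inhibits the background. Experience elsewhere is mixed and data are few, so check both effects in your oocytes.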